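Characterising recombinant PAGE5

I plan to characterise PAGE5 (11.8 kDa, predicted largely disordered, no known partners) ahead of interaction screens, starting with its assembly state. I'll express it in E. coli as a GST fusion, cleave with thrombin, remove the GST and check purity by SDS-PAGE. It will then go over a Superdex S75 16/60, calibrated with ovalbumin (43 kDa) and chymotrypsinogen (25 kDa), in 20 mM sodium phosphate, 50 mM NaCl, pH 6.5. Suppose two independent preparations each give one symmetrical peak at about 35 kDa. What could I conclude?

Dividing 35 kDa by 11.8 kDa gives almost exactly three, which makes a trimer tempting. If that assignment later proved wrong despite pure protein, symmetrical peaks and matching preparations, the fault would lie in a step that none of those checks examines: converting elution volume into mass.

The column separates by hydrodynamic size. Ovalbumin and chymotrypsinogen are compact, so their calibration gives true masses only for similarly compact proteins. To explain this result, a PAGE5 monomer would need the Stokes radius of a 35 kDa globular protein, roughly 2.6 to 2.8 nm. A folded 11.8 kDa protein would be roughly 1.8 nm, but a disordered chain of about 110 residues is expected to be roughly 2.5 to 3 nm. The predicted disorder is therefore enough to account for the entire discrepancy, whereas a largely disordered trimer would probably elute considerably earlier. Repeating the preparation simply reproduces the same bias.

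Residual GST or uncleaved fusion is a much weaker explanation. Both dimerise and should elute at larger apparent masses, and either would be obvious on SDS-PAGE if abundant enough to form the only peak. PAGE5 itself may migrate anomalously on that gel, so an intact mass measurement is the better check of its identity.

The supported conclusion is that PAGE5 elutes reproducibly as one apparent species with a Stokes radius of roughly 2.7 nm in this buffer. The likeliest reading is an expanded, disordered monomer, and the data do not establish a trimer, although this column alone cannot exclude a more compact oligomer. Assembly state should be settled by a shape-independent mass measurement, using SEC with multi-angle light scattering or sedimentation equilibrium, ideally across the concentrations intended for the screens. A monomer would give about 12 kDa despite its early elution, and a trimer about 35 kDa.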